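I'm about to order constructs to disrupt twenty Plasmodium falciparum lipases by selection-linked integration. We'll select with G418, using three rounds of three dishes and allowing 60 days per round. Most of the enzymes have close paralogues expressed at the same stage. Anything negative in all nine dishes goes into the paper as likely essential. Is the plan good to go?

Look at what earns a gene that label: something fails to happen, in a collection where the interesting reason for failure is probably uncommon. Occasional faults among the many unremarkable members can then account for most of the list. In hybrid yeast, a few adjacent markers can falsely suggest that one parent's sequence has vanished, probably because so many markers give rare genotyping slips room to accumulate. Such calls need separate confirmation.

Your paralogues make essential lipases unlikely, while all nine dishes share any defect of construct or locus. As a rough guide from one enzyme family, a sixth of dispensable genes never yield integrants. You could publish three to five "essential" lipases without having any.

Order the constructs, but report failures as undetermined and keep them out of the essential total. Unless a verified knockout already answers the question, make a DiCre line, confirm excision by PCR, and compare it with mock-treated parasites for about four cycles. Call the lipase essential only if its loss stops proliferation.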